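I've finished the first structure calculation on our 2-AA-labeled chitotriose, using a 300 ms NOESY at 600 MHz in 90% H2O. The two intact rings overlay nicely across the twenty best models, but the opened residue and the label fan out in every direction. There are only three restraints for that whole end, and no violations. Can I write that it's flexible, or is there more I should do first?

Not yet. With only three restraints, that end would fan out whether it moves or not. Flexibility is likely, but for now write that it is "poorly defined by the NOE data."

First measure proton couplings along the opened chain, ideally in D2O. Values around 5 to 7 Hz suggest rotamer averaging, while those below 3 or above 9 Hz suggest a preferred conformation.

If the aniline NH is weak in H2O, exchange is probably costing you restraints. Screen cold 1D spectra from pH 6 to 10, and repeat the NOESY where both it and the opened residue's amide show best, possibly around 9 to 9.5. Check that CH shifts match pH 6, supporting an unchanged conformation. Also run a 200 ms ROESY, since your molecule may be near the NOE zero crossing and missing real contacts, then recalculate as an ensemble with any new restraints.

For direct evidence, compare carbon T1 and heteronuclear NOE values for CH groups in the chain and rings. Faster local motion together with averaged couplings would justify calling it flexible.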